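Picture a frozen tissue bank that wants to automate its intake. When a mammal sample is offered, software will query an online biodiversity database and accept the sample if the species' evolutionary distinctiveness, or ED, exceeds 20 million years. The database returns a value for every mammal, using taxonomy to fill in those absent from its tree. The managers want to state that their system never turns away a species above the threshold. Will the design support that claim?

Most of us would begin by testing the software, feeding it names and confirming that it fetches the right numbers. It could pass perfectly and the claim would still be unsupported, because some of those numbers are imputed. An automatic gate inherits their errors just as a ranked list does.

How large are the errors? For mammals missing at random, expect genus or family means to run roughly forty percent high, and sharing out relatives' ED to run about a third to a half low. A hybrid method comes close on average, yet still errs for individual species. So an animal listed at fourteen million years might deserve a place in the freezer. Different labs get different results, and real gaps needn't be random, so the bank has to check its own species.

Here is how you do that. First, split the database entries into tree-derived and imputed, and identify the imputation method. Include imputed entries far below twenty.

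Second, take the best-sampled phylogeny and build taxonomically complete dated trees. You can estimate positions for unsequenced species using PASTIS with MrBayes.

Third, walk from the root to each tip, dividing every branch's length by the number of species it leads to, and add up the pieces. Take the median across your trees.

Fourth, set old scores beside new ones for each group, especially where a species now has sequences. If just the imputed ones have moved, reassess those species. If both groups have moved, investigate dating, sampling and taxonomy.

What if you can't recalculate? A reliably dated split from the nearest living relative more than twenty million years ago admits a species, because ED is never less than the terminal branch. A recent split alone can't exclude it, since deeper branches count too. So give the software a third answer, "unresolved", and hold those samples until there is evidence to decide.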